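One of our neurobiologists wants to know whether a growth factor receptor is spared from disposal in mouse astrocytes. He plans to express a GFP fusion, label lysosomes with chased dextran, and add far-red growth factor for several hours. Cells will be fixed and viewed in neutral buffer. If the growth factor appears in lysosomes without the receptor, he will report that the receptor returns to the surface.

The final inference needs to change, because a receptor can reach late compartments without showing up in this preparation. That is established for FcRn-EGFP in HMEC-1 endothelial cells, where ligand-bearing dextran lysosomes can look GFP-negative while permeabilized cells display receptor in LAMP-1 compartments. Trapped acid and the difference between markers are both plausible explanations. His astrocyte receptor is a different case, but he has no grounds to treat it as immune.

He should add coverslips fixed in 3.4% paraformaldehyde for 15 minutes and permeabilized for 20 minutes in neutral PBS containing 0.25 mg/mL saponin, all at room temperature. These should receive anti-LAMP-1 at 10 μg/mL and then fluorescent secondary with 0.25 mg/mL saponin. He should view them in neutral buffer beside untransfected cells and cells given no growth factor.

Receptor and ligand together in stained structures should be reported as delivery to late endosomes/lysosomes. If green is still absent, he should withhold the recycling claim and try earlier times or lysosomal protease inhibitors, again in permeabilized cells.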